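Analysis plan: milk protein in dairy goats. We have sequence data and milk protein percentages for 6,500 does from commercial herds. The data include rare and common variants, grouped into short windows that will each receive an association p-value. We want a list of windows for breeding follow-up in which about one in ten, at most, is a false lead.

Goats inherit variants in blocks, so noncausal windows borrow signal in marginal tests. Hidden Markov model knockoffs (synthetic control genotypes) may underreproduce this borrowing and can exceed the false discovery target, even with 50 states and only common variants.

We will therefore build knockoffs sequentially, regressing each variant on neighbors outside its tightly linked cluster and their existing knockoffs, then adding permuted residuals to the fitted values. To validate generator and score together, we will analyze hundreds of traits simulated on our genotypes. We will claim 10% only if the fraction of selections lacking causal variants averages no higher.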